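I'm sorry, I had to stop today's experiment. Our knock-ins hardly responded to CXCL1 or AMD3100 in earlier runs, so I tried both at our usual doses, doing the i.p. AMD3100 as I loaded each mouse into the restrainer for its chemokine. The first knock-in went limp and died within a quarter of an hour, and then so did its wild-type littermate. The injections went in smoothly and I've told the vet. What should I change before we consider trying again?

Stopping was right. The likeliest cause is the back-to-back dosing, so the main change is to separate the injections. AMD3100 at 5 mg/kg and intravenous CXCL1 at 40 µg/kg can rapidly kill even wild-type mice when given together, yet be tolerated when staggered. The mechanism is unclear and it doesn't happen in every lab, so check the other causes and pilot the new schedule. The wild-type death argues against a genotype effect, though two cases can't establish the cause.

I'd work through these in order:

- Remove the overlap first. Give AMD3100, return the mouse to its cage, and wait at least 20 minutes. AMD3100 has a narrow safety margin and is absorbed quickly i.p., so after two deaths I'd give it subcutaneously and wait about an hour. Inject CXCL1 slowly, and only if the mouse looks normal. Mobilization will still be near its peak.
- A preparation error is next, and the quickest to check. Have someone recalculate from the vial, including weights, dilutions and salt form. The usual AMD3100 dose is 5 mg/kg, and roughly three times that can kill.
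- Restraint or overheating may have contributed, since a mouse sedated by AMD3100 may struggle to breathe in a snug tube. Warm only the tail and keep restraint to a minute or two.
- A bad solution matters mainly if a lot or diluent changed. Check for precipitate and incorrect pH or salt concentration, including 10x PBS, and make everything fresh.

Today, save the leftover solutions, write down the timings, and refrigerate the carcasses for necropsy without freezing them. Ask the vet to look for abdominal bleeding and lung congestion or edema.

Once the vet agrees and any amendment is approved, try each fresh agent alone in wild types. A reaction there points to that preparation or the handling. If both are tolerated, try the staggered pair at a quarter to half of each dose, one mouse at a time, watching continuously for 30 minutes and regularly afterward. Agree beforehand on immediate euthanasia for collapse or gasping, and add knock-ins last.

If signs recur, drop the combination in vivo. Marrow neutrophil chemotaxis toward CXCL1, with and without CXCL12 and AMD3100, plus marrow counts, would help distinguish unresponsive cells from a small reserve.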